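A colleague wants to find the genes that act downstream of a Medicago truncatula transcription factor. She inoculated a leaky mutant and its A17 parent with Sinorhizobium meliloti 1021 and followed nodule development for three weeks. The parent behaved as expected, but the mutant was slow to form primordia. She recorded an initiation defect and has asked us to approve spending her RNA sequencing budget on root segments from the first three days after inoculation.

Harvest times are usually chosen from the first visible defect in a single time course, but that defect belongs to one pairing of plant and bacterium. Strain 1021 is a suboptimal partner for A17. It can exaggerate a leaky mutant's early delay without visibly slowing the parent. She could spend everything on a lag that a better partner removes, and miss the gene's later targets.

Before approving, we should ask for a time course of both genotypes with 1021 and with S. medicae WSM419, run together at matched density. She should inspect infection threads with marked bacteria near day 3, then tally primordia, white nodules and pink nodules near days 4, 10 and 18. Testing the genotype-by-strain interaction will show whether the deficit changes with the partner.

If the early defect persists with both, her root harvest is justified. If WSM419 restores early development but few nodules turn pink, she should sequence maturing nodules formed with that strain. Evidence for such shifts is narrow, so her own counts should decide.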